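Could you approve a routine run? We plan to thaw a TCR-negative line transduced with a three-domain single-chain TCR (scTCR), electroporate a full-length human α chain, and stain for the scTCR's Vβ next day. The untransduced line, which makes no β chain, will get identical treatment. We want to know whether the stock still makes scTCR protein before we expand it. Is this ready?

Nonspecific antibody binding is covered by your untransduced control. More interesting is that you offer a protein one partner and no rivals, which lets even poor pairings accumulate. Nearly any lone α brings an scTCR to the surface. That misleads people who are judging mispairing, and they should reject a construct only for pairing that survives full-length β and the intended Cα, using a CDR3α-silenced version with parental α to detect Vα replacement.

For the inflation to mislead, though, the conclusion must depend on how readily the chains pair. Yours depends only on whether the scTCR is there. However generously α escorts it, α cannot create Vβ protein in a cell that makes none.

Run it as written, with α alone. If Vβ staining clearly exceeds that of the untransduced control, the stock makes scTCR and you can expand it.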